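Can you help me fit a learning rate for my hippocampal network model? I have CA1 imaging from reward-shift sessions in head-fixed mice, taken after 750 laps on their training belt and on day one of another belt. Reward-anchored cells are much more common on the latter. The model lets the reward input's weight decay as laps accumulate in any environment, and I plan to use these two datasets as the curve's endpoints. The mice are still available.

Before fitting anything, bring the second belt to 750 laps and run another reward shift. Your endpoints currently differ in environment order as well as practice. A second environment can stay predominantly goal-anchored after equivalent training, so you could be fitting a decay that never happens.

If anchoring falls toward the first-belt level, estimate the rate from second-belt sessions. If it stays high, give the model a history term and keep the belts separate. Base that choice on your new recording, because support for a lasting bias is preliminary and inconsistent between laboratories.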